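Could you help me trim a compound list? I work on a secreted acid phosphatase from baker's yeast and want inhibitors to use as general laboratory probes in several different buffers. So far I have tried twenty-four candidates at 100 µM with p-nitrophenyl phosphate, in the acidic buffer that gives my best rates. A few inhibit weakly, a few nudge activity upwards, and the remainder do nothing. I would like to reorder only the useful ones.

Assay all twenty-four at pH 8 as well before trimming. Compounds that look inert or stimulatory at an acid phosphatase's optimum can inhibit in mild alkali. The evidence is sparse and bacterial, so treat this as a check on your yeast enzyme. Use phosphate-free Tris beside your usual buffer, increasing enzyme or time to obtain measurable, linear rates. Quench with NaOH, subtract blanks and normalise to vehicle separately at each pH. Retain anything that reproducibly inhibits in either condition, and label it with the pH at which it works.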